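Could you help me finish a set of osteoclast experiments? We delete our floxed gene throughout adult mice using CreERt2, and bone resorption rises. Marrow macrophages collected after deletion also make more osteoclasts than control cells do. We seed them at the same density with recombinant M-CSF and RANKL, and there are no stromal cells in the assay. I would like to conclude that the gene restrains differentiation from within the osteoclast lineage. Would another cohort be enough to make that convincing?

Another cohort would show that the difference is repeatable, but it would leave the cause just as uncertain. In every knockout mouse, the precursors lose the gene while everything around them loses it too. Signals from those surroundings may leave the marrow richer in precursors or more responsive to RANKL. Removing the stroma afterwards does not undo this, so you could see your entire result even if the gene does nothing in macrophages.

Use the next animals to obtain cells with a shared past.

First, withhold tamoxifen and prepare macrophages from both Cre-positive and Cre-negative floxed littermates, keeping each donor separate.

Second, give half of each preparation 300 nM 4-hydroxytamoxifen for 72 hours and the other half vehicle. Do this before any RANKL, and adjust the exposure if deletion or survival is poor.

Third, check the target itself by genomic qPCR or immunoblot. Reporters may recombine more readily than your allele.

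Fourth, add RANKL, including a submaximal dose so that an increase has room to show. Leave some wells in M-CSF alone. Count TRAP-positive multinucleated cells, assay secreted TRAP and measure resorption of hydroxyapatite.

Fifth, calculate the following with a confidence interval, using mice as replicates:

Intrinsic effect = (treated − vehicle) in Cre-positive cells − (treated − vehicle) in Cre-negative cells.

The second term removes effects of the drug itself. An estimate resembling your existing difference supports your conclusion. An estimate near zero, with efficient deletion and an interval excluding that difference, favours action in other cells. Lineage-restricted Cre lines would then help you find them.

A negative result can still miss a role in earlier progenitors or one that needs signals absent from culture. Evidence for this kind of carry-over comes from one kinase family in mice, so its frequency is unknown and your gene needs its own test.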